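To find out which fatty acid an enzyme prefers, you can let it transfer several onto coenzyme A and count the water-soluble products. But in yeast membranes, resident enzymes rapidly cleave the ricinoleate product. The freed acid goes into the chloroform layer, and unless you count that too, the favourite seems to come last.

Immunologists face a related difficulty with the F protein of respiratory syncytial virus. Left in the refrigerator for a few days, it flips irreversibly into a later shape, so antibodies against the first shape barely bind. Fixing aged material cannot flip it back. In each case, a reaction nobody stopped has replaced an earlier form with a later one.

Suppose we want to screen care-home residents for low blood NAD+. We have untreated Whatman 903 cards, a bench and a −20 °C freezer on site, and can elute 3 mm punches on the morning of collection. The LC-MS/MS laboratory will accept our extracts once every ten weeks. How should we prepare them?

Plain water would bring out blood proteins along with metabolites. Those proteins are our counterpart of the yeast enzymes, and ten weeks is our stay in the refrigerator. You might predict a loss, and on the card you would be right. But it is a fact about this system that NAD+ in water eluates can go up about 1.5- to 2.7-fold, even frozen, probably because enzymes make it from related compounds. We could send a deficient resident away reassured.

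Unlike the yeast assay, ours has no second layer to count, since new NAD+ is indistinguishable from old. We must act beforehand, as with the viral protein. Elute in water containing labelled internal standard, add two volumes of acetonitrile straight away to reach 67%, and only then freeze. Check extracts from several donors, some with low NAD+, for 85–115% of their initial value at ten weeks. And never exclude deficiency on an eluate already stored in water.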